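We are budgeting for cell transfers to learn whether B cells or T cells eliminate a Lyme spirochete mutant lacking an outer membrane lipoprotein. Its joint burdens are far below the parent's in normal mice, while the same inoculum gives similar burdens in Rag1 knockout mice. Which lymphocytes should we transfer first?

Either transfer assumes that lymphocytes cause the defect, so consider how equal burdens can arise.

In a simple model, dose D yields burden B = min(aD, K), where a is colonizing ability and K is tissue capacity. Suppose the mutant's ability is a/f, with f above one, even without lymphocytes. The gap is then:

G = log10 min(aD, K) − log10 min(aD/f, K).

When neither strain reaches capacity, G = log10 f. When both do, G = 0, although the defect is unchanged. This ceiling explanation is untested, but it suggests a direct check, which is to lower D.

Give Rag1 knockouts each strain at the usual dose and at least one tenfold lower dose. Estimate G as mean log10 parent burden minus mean log10 mutant burden. If a gap opens where the parent infects reliably, confirm it with about ten fresh mice per group, including a complemented mutant. Lymphocytes cannot explain that gap.

Fund transfers if same-dose comparisons near the parent's infectious threshold still show a larger gap in normal mice, supported by a strain-by-host interaction, and that gap grows as adaptive responses develop.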